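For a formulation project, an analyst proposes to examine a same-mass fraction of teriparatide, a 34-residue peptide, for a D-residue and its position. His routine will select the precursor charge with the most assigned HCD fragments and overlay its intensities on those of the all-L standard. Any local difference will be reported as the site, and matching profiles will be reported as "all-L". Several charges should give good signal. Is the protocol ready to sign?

It needs revising, because a fragment-rich precursor can be blind to inversion. Liraglutide shows this: 4+ flags central sites through increased doubly charged y ions, yet 3+ misses them despite full coverage. Teriparatide's useful charge, if it has one, must be found. He should test a known central epimer against the standard across charges and energies, keeping a setting with a significant nearby difference that separate all-L runs lack. If none qualifies, he needs another technique. Sign once that screen is included, proposed sites require synthetic confirmation, and matching profiles are reported as "inconclusive".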